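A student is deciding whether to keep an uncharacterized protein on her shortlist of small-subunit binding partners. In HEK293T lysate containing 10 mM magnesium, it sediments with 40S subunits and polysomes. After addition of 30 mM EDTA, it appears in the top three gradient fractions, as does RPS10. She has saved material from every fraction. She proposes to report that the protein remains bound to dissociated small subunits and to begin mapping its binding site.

**Question 1. Does the overlap with RPS10 support her proposed claim?**

It does not. At this EDTA dose, RPS10 appears to detach essentially completely from human small subunits. Two released proteins can share the top fractions without being bound to a subunit or to each other.

**Question 2. How should she find out where the subunits went?**

She should extract RNA across both gradients and align 18S and 28S rRNA with each absorbance trace and blot. She should also verify that the rRNA is intact, the proteins are full length and the treated polysomes and 80S ribosomes have collapsed. RPLP0 cannot replace the 28S measurement, since part of it detaches too. Evidence for RPS10 loss is limited, and this comparison checks it in her own lysate.

**Question 3. If the candidate lies above the 18S peak, should she drop it?**

That result alone is no reason to drop it, because even a true ribosomal protein can behave this way. She should test binding independently, for example by co-immunoprecipitation in magnesium-containing lysate, before mapping a site.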